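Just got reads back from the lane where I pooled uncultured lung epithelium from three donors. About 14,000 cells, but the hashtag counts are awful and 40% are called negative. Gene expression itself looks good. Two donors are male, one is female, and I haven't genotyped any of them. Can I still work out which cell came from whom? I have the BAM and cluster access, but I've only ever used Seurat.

Yes, you can separate the donors using the SNPs in your reads, without genotyping anyone. I'd use souporcell, which comes as a Singularity container and needs just one command.

1. Give souporcell_pipeline.py the indexed BAM, the filtered barcodes including the hashtag negatives, and the same reference FASTA used for alignment. Set -k 3, and request about 8 to 16 cores and 64 GB overnight. Its common variants file is worth supplying, provided the genome build and chromosome names match.
2. Read clusters.tsv into R, set the barcodes as row names, check that their suffixes match your object, and use AddMetaData. Drop doublets and unassigned cells.
3. Identify the female cluster by XIST expression and the absence of RPS4Y1 and DDX3Y.
4. Name the two males by cross-tabulating genetic clusters against your confident hashtag calls. Each cluster should be dominated by one tag, so even poor hashing is usually enough.

If the clusters are unclear, cellsnp-lite followed by Vireo is a good alternative. If the hashtags can't distinguish the males, a SNP array on leftover material from either will settle it, though anonymous labels are enough for many analyses.

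Expect roughly 10% doublets on a standard 10x lane of this size. Genotypes miss same-donor doublets, so run scDblFinder too.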